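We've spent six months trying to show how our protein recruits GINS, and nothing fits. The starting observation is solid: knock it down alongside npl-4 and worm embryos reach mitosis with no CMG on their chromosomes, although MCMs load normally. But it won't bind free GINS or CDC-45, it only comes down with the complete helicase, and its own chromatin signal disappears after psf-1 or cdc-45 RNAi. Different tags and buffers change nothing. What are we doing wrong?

Probably nothing technical. Your protein may not recruit GINS at all, since binding only complete CMG and needing it to reach chromatin suggest that it activates assembled helicase. Losing an activator such as SLD-2 can also leave little mitotic CMG under npl-4 RNAi. Inactive CMG may be less stable, though that's unproven.

Look in early S phase instead. Deplete your protein without npl-4 in embryos with tagged PSF-1 and histone, and film the female pronucleus from the end of meiosis II. Unwinding drives decondensation, so failed assembly and failed activation both prolong condensation. Include untreated embryos, cdc-45 RNAi for assembly failure and mcm-10 deletion for delayed activation.

If PSF-1 persists on the condensed chromosomes, suspect failed activation, and confirm that CDC-45 is there too and early EdU incorporation is reduced. If it's nuclear but never appears on them, your protein may stabilise a late assembly intermediate.

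If decondensation and replication are normal, check that double RNAi isn't simply weakening npl-4 depletion. Then test for a maintenance role by letting CMG accumulate under npl-4 RNAi and seeing whether removing your protein with a fast degron releases it.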